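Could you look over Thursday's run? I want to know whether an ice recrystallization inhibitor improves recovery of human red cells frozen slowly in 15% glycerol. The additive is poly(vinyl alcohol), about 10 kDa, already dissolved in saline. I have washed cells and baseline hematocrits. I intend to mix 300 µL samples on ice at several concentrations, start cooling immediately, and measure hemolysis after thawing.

Mixing on ice and freezing at once can backfire with a small molecule such as β-PMP-Glc, which needs 5–10 minutes at room temperature, possibly to enter cells or interact with their membranes, and otherwise lowers recovery. Your additive, however, is a polymer that acts on ice outside the cells, so there is no uptake to wait for. Go ahead as planned. Include glycerol-only tubes handled identically, nucleate and cool all samples together, and thaw at 37°C. Then compare hemolysis across your concentrations and choose the one that preserves the most cells.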